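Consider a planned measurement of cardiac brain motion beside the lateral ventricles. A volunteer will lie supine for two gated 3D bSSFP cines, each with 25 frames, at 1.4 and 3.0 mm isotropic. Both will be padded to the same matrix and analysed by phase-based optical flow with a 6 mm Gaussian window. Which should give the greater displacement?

Notice first that displacement is inferred here, and that what the larger voxel averages is signal. Averaging the input to a calculation need not lower its output. When the calculation translates signal change into distance, a varying mixture of two materials may register as extra travel.

Beside the ventricles, that mixture is tissue and cerebrospinal fluid. The 3.0 mm scan is the likelier to read high, and a reader expecting dilution might wrongly take its larger value as nearer the truth.

The direction is an empirical finding: in brain cine, this estimator can give inflated displacements above about 1.8 mm, even with matrix and smoothing matched. Mixing remains an untested explanation, and the size of the excess cannot be predicted. Report the 1.4 mm result as apparent displacement, attempt no rescaling of the other, and acquire all further scans at 1.4 mm.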